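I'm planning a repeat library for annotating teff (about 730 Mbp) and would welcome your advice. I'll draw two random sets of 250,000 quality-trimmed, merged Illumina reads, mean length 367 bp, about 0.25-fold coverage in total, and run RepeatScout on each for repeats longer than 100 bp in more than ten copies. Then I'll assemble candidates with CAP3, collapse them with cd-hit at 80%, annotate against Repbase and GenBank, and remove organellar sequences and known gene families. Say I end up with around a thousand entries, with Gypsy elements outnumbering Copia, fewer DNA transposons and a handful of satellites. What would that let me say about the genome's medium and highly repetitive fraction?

RepeatScout is usually run on assemblies, so you might worry that short reads would hide repeats. However, it builds consensuses from frequent short words, which 367 bp reads supply well. Each set gives about 0.125-fold coverage, so your threshold corresponds to roughly 80 genomic copies. Rare or highly diverged families will be missed, but the abundant ones you want should be recovered, with long elements often in pieces.

You could therefore call this a broadly representative catalogue of teff's medium and highly repetitive DNA, dominated by LTR retrotransposons with Gypsy entries leading, as is typical of grasses. Entries count consensus fragments, so mask an independent read set with the library to obtain each group's share of the genome.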